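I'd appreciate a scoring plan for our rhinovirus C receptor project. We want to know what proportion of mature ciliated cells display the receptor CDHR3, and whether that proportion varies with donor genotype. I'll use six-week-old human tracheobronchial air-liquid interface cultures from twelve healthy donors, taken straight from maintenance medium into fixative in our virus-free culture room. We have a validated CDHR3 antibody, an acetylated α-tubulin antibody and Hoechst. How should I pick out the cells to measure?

Select cells by their apical acetylated α-tubulin tufts, with the CDHR3 channel hidden so that it can't influence your choice.

Tufts become an unsafe guide when you are assigning lineage to cells infected with rhinovirus C. In airway cultures those cells are mainly FOXJ1-positive, and only some carry tufts. The support for this is descriptive microscopy, and it varies among labs, so infection experiments call for FOXJ1 staining and a cell-by-cell comparison of the markers.

Your cultures go from maintenance medium to fixative without meeting virus, so nothing viral can have disturbed their tubulin. Any cells too young to have grown cilia fall outside your question, which concerns mature ones. Tuft staining identifies your population correctly.

Use the three stains you have, take confocal stacks at 1 µm steps, and mark the tufted cells in orthogonal views. Then reveal the receptor channel and score each marked cell. For every donor, divide CDHR3-positive tufted cells by all tufted cells, and compare those proportions across genotypes.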